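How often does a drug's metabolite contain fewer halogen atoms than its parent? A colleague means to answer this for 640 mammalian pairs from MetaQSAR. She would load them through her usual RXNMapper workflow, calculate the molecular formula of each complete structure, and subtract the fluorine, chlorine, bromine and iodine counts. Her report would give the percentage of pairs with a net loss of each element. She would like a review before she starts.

Most people would begin by running the existing workflow and subtracting the formulas, and that is the right approach here.

The choice of atom mapper, the program that decides which parent atom becomes which metabolite atom, matters when its pairings are used to locate a reaction. For MetaQSAR, changed atoms from RXNMapper reproduce the experts' sites exactly in about half of reactions. Maximum common substructure alignment and LocalMapper each do so in two thirds, while AutoSOM, which follows alignment with chemical rules, passes 90%. Someone asking which carbon lost its chlorine should therefore use AutoSOM on these records.

Her calculation never consults a pairing. Each formula comes from a complete structure, so a parent with two chlorines and a metabolite with one give a net loss of one, however their atoms are matched. Changing mappers would leave every percentage the same.

She should subtract the metabolite's count from the parent's for each halogen, count the positive differences, and divide by 640. I approve the plan as it stands.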